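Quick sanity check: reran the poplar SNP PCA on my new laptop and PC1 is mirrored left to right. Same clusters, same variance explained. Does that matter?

No, it doesn't matter. The sign of a principal component is arbitrary, and different software versions or linear algebra libraries can return either orientation. With the same clusters and variance explained, you have the same result.

To match earlier figures, multiply the PC1 scores by -1, along with the loadings if you use them. You can keep future plots consistent by having the script flip the axis whenever a chosen poplar population's mean score is negative.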